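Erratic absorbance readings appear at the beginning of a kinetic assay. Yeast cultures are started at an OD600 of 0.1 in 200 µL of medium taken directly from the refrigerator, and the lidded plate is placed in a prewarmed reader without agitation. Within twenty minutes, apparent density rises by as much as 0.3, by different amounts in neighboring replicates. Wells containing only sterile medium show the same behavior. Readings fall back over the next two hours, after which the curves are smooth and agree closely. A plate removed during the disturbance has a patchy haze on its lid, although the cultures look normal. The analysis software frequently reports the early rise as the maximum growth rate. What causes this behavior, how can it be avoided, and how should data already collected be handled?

The cause is condensation on the lid. The cold medium chills the plate and lid, and as they warm unevenly in the reader, moisture condenses wherever the plastic is below the dew point. The droplets scatter light, which registers as absorbance, and clear as temperatures equalize. The patchy haze explains the differences between neighbors, and the sterile wells show that the rise is not growth. Bubbles released from warming medium can contribute, but would be visible in the wells.

To prevent it:

- Bring the medium to assay temperature before inoculating, and prewarm the plate and lid. This is usually sufficient and also reduces outgassing.
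- If the reader allows it, set the upper heater 1 to 2 °C above the lower one.
- Equilibrate the filled plate for 10 to 15 minutes, then inspect it and swap in a warm, dry, sterile lid if needed.
- If fog persists, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, drain it and dry it in a sterile hood.

Flat readings in the sterile wells over the first two hours will confirm the fix.

The existing data should be largely usable:

- Find when the sterile wells return to a stable baseline, probably at two to two and a half hours, and exclude earlier readings from all wells. Keep the raw data and report the cutoff.
- Calculate the blank from readings after that point. Subtracting sterile wells will not remove the spike, because each well fogs differently, and the software must not use the first readings as its baseline.
- Refit maximum growth rate to the logarithm of blank-corrected OD over a window of about two hours, and inspect a few fits.

Lag times deserve caution, since the cold start also delayed growth. If too little exponential phase remains after trimming, repeat the key comparisons with warm medium.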